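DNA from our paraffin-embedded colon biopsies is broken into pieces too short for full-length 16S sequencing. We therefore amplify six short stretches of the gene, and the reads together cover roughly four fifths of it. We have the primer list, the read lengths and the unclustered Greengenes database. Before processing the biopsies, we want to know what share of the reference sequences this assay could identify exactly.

Reads distinguish two references only where they differ at sequenced bases. With evenly scattered differences, a neighbour differing at one position is separated with probability 0.8, and m independent neighbours are all separated with probability 0.8^m. Five leave only a third. Unclustered databases are crowded with such neighbours, so coverage overstates uniqueness even without errors. Expect roughly 40% of Greengenes entries to be unique, against 20% for V4, although the remaining groups shrink greatly. Since crowding and primers vary, count directly: extract each entry's sequenced bases, group identical patterns, and divide the amplified singletons by all entries.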